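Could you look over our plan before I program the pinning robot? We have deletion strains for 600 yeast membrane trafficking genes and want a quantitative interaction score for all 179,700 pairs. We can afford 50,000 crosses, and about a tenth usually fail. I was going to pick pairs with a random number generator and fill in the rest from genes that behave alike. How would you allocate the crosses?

I would cross a random panel against every gene. Your 45,000 usable scores give coverage f ≈ 0.25. Scattered among N = 600 genes, they leave any two with only Nf² ≈ 38 partners in common, which probably makes the choice of similar genes noisy. A panel roughly doubles that overlap.

Reserve 1,500 scores for random pairs outside the panel. Then take the largest m with m(600 − m) + m(m − 1)/2 ≤ 43,500, which is 77. Draw those genes randomly and cross them with everything, including each other.

Rank neighbors by Euclidean distance over shared partners, adjusted for their number. For each pair, collect each gene's scores with the other's five nearest measured neighbors, plus 25 scores between the two neighborhoods, skipping gaps. Fit a linear regression on these 35 features.

Correlate its predictions with the reserved scores, which must stay out of distances, features and fitting. Experience with panels is mixed, so if you can find a comparable dense map, first mask it repeatedly to 25% coverage under both layouts.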